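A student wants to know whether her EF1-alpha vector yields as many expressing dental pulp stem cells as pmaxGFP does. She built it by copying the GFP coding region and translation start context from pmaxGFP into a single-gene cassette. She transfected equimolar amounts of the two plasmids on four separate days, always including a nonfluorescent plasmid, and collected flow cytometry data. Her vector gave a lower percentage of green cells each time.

**Question 1. Can she take the lower percentage as a real difference between the vectors?**

Yes. Such a comparison misleads when the plasmids encode different reporters, even closely related ones. A vector carrying TurboGFP, for example, can trail pmaxGFP merely because its cells are dimmer and more of them are hidden by autofluorescence. In that case, one reporter must be put into both backbones first. Her reporter and its start context came from pmaxGFP itself, however, and it is the only gene in each message. The reporter cannot explain her gap, so she needs no further construct.

**Question 2. How should she analyze the files?**

She should first select live single cells in the same way for every sample. Next, she should set each day's green gate on the nonfluorescent transfection and apply it to both plasmids. She should then record percent positive and intensity, and calculate the following for each readout on each day:

Relative performance = value for her vector / value for pmaxGFP.

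Pairing by day matters because cell density, passaging and reagents can move results about twofold. Finally, she should summarize the four ratios with their spread and inspect the histograms to see whether the positive cells run into the negative peak. If they do, the percentage is sensitive to how strongly each vector expresses.

**Question 3. What can she conclude, and what should she try next?**

She can report that her vector gives fewer detectably expressing dental pulp cells under these conditions. To improve it, she should test the promoter and intron first, since these can change expression severalfold. She has not shown that less DNA enters the cells. If she wants to make that separate claim, she should measure uptake independently, for instance by plasmid qPCR on isolated nuclei. For choosing between these two vectors, her direct comparison is sufficient.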